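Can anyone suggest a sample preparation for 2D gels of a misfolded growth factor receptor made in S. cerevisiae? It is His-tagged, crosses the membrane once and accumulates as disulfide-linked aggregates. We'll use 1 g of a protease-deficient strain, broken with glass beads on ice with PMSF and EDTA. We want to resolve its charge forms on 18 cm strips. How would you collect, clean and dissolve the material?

Best answer: Degradation is the usual concern with a misfolded protein in yeast lysate, but your strain, inhibitors and cold lysis already address it.

What should guide the method is that these aggregates can reside in membranes, even though they pellet much as inclusion bodies do. Any cleanup that extracts the lipid also changes the target's environment. Embedded aggregates can respond by coalescing, probably because helices that used to face lipid now stick to their neighbours.

For your receptor, the tempting cleanup is 1% Triton X-100. It can enlarge the aggregates until they need SDS or guanidine with reductant, neither of which suits focusing. Most of the protein whose charge forms you want could then be thrown out after the clarifying spin.

So let the membranes meet no detergent until they go into the complete reducing buffer. Lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Preclear at 800 × g for 5 minutes, then collect membranes at 16,000 × g for 45 minutes at 4°C. If you want a wash, use 1 mL of the same buffer and spin again.

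Resuspend the drained pellet in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. Repeat the long spin at 20°C. Check recovery by blotting matched proportions of supernatant and SDS/DTT-boiled pellet, and add ampholytes to 0.5% to the supernatant for your strips.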